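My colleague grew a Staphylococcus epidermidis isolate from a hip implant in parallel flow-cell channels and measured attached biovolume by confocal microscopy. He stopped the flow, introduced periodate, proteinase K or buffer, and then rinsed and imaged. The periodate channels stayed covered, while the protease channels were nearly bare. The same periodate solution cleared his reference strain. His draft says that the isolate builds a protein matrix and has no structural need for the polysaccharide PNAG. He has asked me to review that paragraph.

The images support a role for protein, but they leave PNAG undetermined. Periodate can fail to detach S. epidermidis biofilms that depend on PNAG, probably because it opens sugar rings and leaves the backbone continuous. Measuring by microscope does not change that chemistry. The reference shows only that the solution was active, and the protease result is equally compatible with a matrix that needs both polymers.

The essential addition is dispersin B, which cuts PNAG itself. I would ask for the following.

1. Grow and rinse replicate channels, confirming that starting biovolume is well above background. Include known PNAG-dependent and PNAG-independent strains.
2. Fill one set with dispersin B at 20 µg/ml for 30 minutes at 30°C. These are microtiter conditions, so use the reference strains to confirm that they work in channels.
3. Fill another with proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. Give each enzyme matched buffer channels.
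4. Rinse at one flow rate and image with fixed settings. Calculate 100 × (1 − treated/control) from background-corrected biovolumes, and judge this removal against replicate variation and the references.
5. Check production by boiling equal cell amounts in 0.5 M EDTA for five minutes, digesting the supernatant with proteinase K and dot blotting with anti-PNAG antibody.

Detachment by both enzymes means a mixed matrix. Detachment by protease alone, with a negative blot, supports his draft. If that blot is positive, PNAG is present without a demonstrated structural role.

Some labs never encounter this resistance, and no general error rate is known. He can check his system with parallel channels given 10 mM periodate in 50 mM acetate, pH 4.5, for two hours at 37°C, looking for blot-positive films that survive it but yield to dispersin B. Meanwhile, the draft should read "protein contributes; PNAG undetermined, possibly mixed".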